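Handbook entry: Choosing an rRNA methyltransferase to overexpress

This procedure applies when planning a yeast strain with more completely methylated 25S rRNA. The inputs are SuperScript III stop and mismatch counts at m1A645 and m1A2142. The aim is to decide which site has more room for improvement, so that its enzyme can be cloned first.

The usual choice is the weaker site, but SuperScript III under-reports 2142, which is just as methylated as 645.

1. Calculate (stops + mismatches)/arriving reads, counting stops as arrivals. Start with this as a plausible minimum, because methylated molecules can go undetected.
2. Purify 25S from each single methyltransferase knockout, so that each digest represents one site.
3. Sequence both preparations and quantify their m1A by liquid chromatography–mass spectrometry with an isotope-labelled standard. Between-site ratios that disagree beyond error expose unequal detection.
4. Clone an enzyme only for an independently measured shortfall.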